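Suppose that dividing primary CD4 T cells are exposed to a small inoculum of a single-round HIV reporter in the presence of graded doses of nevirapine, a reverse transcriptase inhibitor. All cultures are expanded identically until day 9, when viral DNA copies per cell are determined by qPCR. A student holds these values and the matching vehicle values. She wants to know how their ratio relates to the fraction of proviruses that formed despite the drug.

Let N be the proviruses formed per cell without drug, and f(d) the fraction still formed at dose d. Let R(d) describe their retention during expansion. Once unintegrated DNA has been diluted away, the measured count is

C(d) = N × f(d) × R(d).

Dividing by vehicle, for which f(0) = 1, gives

C(d)/C(0) = f(d) × R(d)/R(0).

The last factor matters when a drug also silences proviruses, as a LEDGIN can. Expressing T cells appear to be outgrown, so silencing makes R(d) exceed R(0) and conceals inhibition. One would then measure integration by Alu-LTR qPCR around day 3 and check retention around day 7.

Nevirapine, however, acts on DNA synthesis. Genomes that escape it integrate and express normally, and the small inoculum leaves about one provirus per transduced cell at every dose. Those cells face the same growth disadvantage in every culture. Hence R(d) = R(0), and

C(d)/C(0) = f(d).

The student should divide each day 9 count by vehicle, fit the ratios against log dose, and take the IC50 where f(d) = 0.5.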